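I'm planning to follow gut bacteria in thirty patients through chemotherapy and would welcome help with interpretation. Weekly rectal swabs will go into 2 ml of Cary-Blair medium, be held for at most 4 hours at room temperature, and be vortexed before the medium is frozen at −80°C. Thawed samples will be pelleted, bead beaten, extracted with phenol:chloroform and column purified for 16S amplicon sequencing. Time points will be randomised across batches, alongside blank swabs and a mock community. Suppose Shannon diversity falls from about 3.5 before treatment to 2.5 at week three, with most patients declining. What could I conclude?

If this decline proved misleading despite clean blanks and an accurate mock community, I would look first at what happened before extraction, since a mock doesn't reproduce a patient's swab sitting in transport medium.

Cary-Blair keeps bacteria alive, so Enterobacteriaceae could multiply while you wait. However, your fall corresponds to going from about 33 to 12 effective taxa, assuming natural logarithms. Producing that would take a large bloom, preferentially at week three. Four hours at room temperature in a nutrient-poor medium allows little growth, and anaerobes that die still contribute DNA. Pelleting, organic extraction and column purification should also remove most PCR inhibitors from the medium.

Freezing before pelleting is another blind spot, because cells that rupture on thawing release DNA into the discarded supernatant. This could underrepresent some fragile taxa. But every sample gets the same single thaw, and the loss would have to be both severe and much greater after treatment to create your trend. A modest shared bias is far more likely.

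The remaining issue is attribution. Patients on chemotherapy often receive antibiotics, eat differently and spend time in hospital. Antibiotics alone can cause a fall this large, and no laboratory control would reveal that. This would change the explanation for the decline, although the decline itself would still be real.

You could reasonably conclude that rectal bacterial diversity fell substantially in most patients during the first three weeks of treatment, and I would keep the collection protocol. Look at the taxon profiles to see whether the fall reflects lost taxa or domination by a few, and compare its timing with each patient's antibiotic exposure. Describe it as a decline during chemotherapy, since this design does not isolate the drugs' own effect or measure total bacterial load.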